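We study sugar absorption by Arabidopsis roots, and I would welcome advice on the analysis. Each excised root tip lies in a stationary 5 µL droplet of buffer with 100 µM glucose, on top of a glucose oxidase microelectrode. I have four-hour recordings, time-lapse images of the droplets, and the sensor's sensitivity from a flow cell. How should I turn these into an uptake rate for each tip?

Your current arises in two stages: the enzyme consumes glucose and releases hydrogen peroxide, and the electrode oxidizes that peroxide. A stationary droplet can store peroxide for hours, so the signal may partly reflect glucose that is already gone. Applying the flow-cell sensitivity would then make the roots seem sluggish.

Begin with four-hour controls, because interference varies among instruments. Run droplets with and without roots, each containing an additional electrode coated in enzyme-free hydrogel, and recalibrate afterward. Negligible current there, together with accurate evaporation-adjusted readings in rootless droplets, supports direct conversion.

If peroxide proves appreciable, treat it as a second species. Determine its clearance constant, kP, in a still droplet of peroxide solution. Multiply your baseline-subtracted current by the fraction of volume remaining, and fit a·exp(−kP·t) + c·exp(−kt). For a thin enzyme layer, the root's rate constant is approximately k − S/(F·V0), where S is sensitivity, F is Faraday's constant, and V0 is starting volume. Multiplying by your initial 500 pmol gives initial uptake.

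The model is unproven in roots and ignores their own peroxide turnover, so check leftover glucose independently.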